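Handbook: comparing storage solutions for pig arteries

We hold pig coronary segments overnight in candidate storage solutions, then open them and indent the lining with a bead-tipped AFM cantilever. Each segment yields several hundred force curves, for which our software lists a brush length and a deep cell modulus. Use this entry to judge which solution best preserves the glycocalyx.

People usually average all the lengths, but bare cells return false short, stiff fits, so lost coverage resembles thinning.

1. Fit a two-component Gaussian mixture to log length and log deep modulus, because covered sites cluster as long and soft.
2. Confirm distinct clusters that map into patches, since two always emerge and the limited evidence comes from mice.
3. Report each segment's covered fraction, which shows how much surface stayed coated.
4. Separately report geometric mean length from covered sites alone, because the other lengths describe no real coat.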